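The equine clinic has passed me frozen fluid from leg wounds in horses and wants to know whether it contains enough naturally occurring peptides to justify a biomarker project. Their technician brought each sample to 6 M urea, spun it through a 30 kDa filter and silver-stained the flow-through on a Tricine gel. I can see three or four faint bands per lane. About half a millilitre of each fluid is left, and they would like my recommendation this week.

I can't advise against the project yet, because filtering wound fluid in urea alone recovers peptides poorly. Mass spectrometry of those filtrates would inherit the loss. I'll take three 100 µL aliquots of one fluid and add 300 µL of fresh 8 M urea to each: one plain, one with RapiGest at 0.05% final, and one with 0.1% trifluoroacetic acid. After 30 minutes at room temperature, I'll filter them and compare bands and unique peptide counts. Richer additive lanes would mean extraction was limiting. This also checks whether the benefit holds in horses.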